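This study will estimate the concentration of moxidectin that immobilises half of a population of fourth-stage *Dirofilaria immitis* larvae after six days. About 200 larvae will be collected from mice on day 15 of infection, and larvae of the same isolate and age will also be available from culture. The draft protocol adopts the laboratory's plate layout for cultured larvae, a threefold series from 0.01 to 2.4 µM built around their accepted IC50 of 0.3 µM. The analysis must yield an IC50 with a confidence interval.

The larvae will have developed in mice, whereas the plate layout was designed for larvae grown in culture. Mouse-reared larvae need tens of micromolar moxidectin for half to become immotile, over a hundred times the cultured requirement. A series ending at 2.4 µM would use up the collection without reaching the midpoint, and no fitting procedure could recover a useful IC50 from it. Whether the difference reflects frailty in cultured larvae or selection of hardy ones during infection and recovery, the concentrations must rise. The draft is amended as follows.

1. Solubility will be checked in complete assay medium. Concentrations that precipitate will be excluded, and all wells will contain the same amount of solvent.

2. Before the main batch is committed, a few mouse-reared and age-matched cultured larvae will be exposed in parallel to vehicle and to 0.3, 3, 30 and 90 µM. Immotility will be scored on day six. This pilot will use a small, earlier collection so that larval age is the same in both phases.

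3. The main series will be centred where the mouse-reared larvae cross 50% immotility. Provisionally, it will comprise 0.3, 3, 10, 30, 60 and 100 µM plus vehicle. Because 100 µM is only a little beyond the expected midpoint, a dose of 200–300 µM will be included if it stays dissolved.

4. Day-six counts of immotile larvae will be fitted against log concentration by logistic regression, allowing for background immotility and variation between wells. Each larval source will be fitted separately, and the IC50 will be given with its 95% confidence interval.

5. If immotility never reaches 50%, the IC50 will be reported as greater than the highest usable concentration, without extrapolation.

The estimate will be described as a measure of paralysis in vitro, since moxidectin given just after infection still clears most larvae from mice. The 200 larvae will be allocated once the pilot has fixed the range.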